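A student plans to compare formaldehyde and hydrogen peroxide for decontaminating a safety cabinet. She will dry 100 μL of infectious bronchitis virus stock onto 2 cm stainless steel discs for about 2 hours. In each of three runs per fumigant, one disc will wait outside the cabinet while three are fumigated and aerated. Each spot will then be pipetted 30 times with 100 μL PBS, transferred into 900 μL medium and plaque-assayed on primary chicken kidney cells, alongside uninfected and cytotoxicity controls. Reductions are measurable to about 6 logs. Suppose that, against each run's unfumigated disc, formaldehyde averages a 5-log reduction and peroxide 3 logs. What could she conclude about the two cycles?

An enveloped virus loses some infectivity as it dries and sits on steel, but each run's unfumigated disc shares the drying, waiting and recovery, so those losses largely cancel. Could leftover fumigant exaggerate the kill by acting during the assay? To explain the gap, formaldehyde residue would have to remove a further 99% of the plaques. That is unlikely after aeration and dilution into medium, and the cytotoxicity controls would reveal damage to the cells.

Both reductions lie within the 6-log range, so neither is simply the detection limit. A 2-log gap is also well beyond ordinary plaque assay scatter, although she should report the spread using the three runs as her replicates.

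She could conclude that, as run, the formaldehyde cycle inactivated this virus dried on steel more effectively than the peroxide cycle. It removed about 99.999% of recoverable infectivity against 99.9%, leaving roughly a hundredth as much infectious virus.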